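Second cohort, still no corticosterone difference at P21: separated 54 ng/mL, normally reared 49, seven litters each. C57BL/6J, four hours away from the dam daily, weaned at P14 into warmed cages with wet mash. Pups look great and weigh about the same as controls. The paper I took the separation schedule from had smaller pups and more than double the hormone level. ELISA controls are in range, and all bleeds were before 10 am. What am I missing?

Probably nothing is wrong. My best bet is the wet mash. C57BL/6J pups weaned onto moistened chow tend to grow normally with little or no resting corticosterone rise, and your values are plausible morning baselines. Recovery gel alone can leave pups small with high levels, probably because some gels are low in protein and fat and lack vitamins. Chilling could also explain the paper's smaller pups.

There are two other possibilities:

- The effect may appear only under challenge. Next time, sample one pup per sex per litter at rest, another after 15 minutes of restraint, and a third an hour later to assess recovery.
- The paper may have measured a stress response. Check whether they bled after transport, handling or a final separation.

The quickest check is to ask the authors about food, temperature and bleed timing, including any gel's formulation and whether chow was available. If you need their rise, pilot their exact diet beside mash and normally reared controls, with humane endpoints for poor growth, and call it combined separation and nutritional stress. Weigh adrenals and thymus at your next collection too, since these can reveal chronic stress that one bleed misses.

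Otherwise, I wouldn't run a third baseline-only cohort or withdraw the mash and heat, because matched weights make your model easier to interpret. Keep some littermates for adult behavior. If both behavior and the challenge are negative, consider limited bedding and nesting from P2 to P9, with ethics approval, though that also reduces weight gain.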